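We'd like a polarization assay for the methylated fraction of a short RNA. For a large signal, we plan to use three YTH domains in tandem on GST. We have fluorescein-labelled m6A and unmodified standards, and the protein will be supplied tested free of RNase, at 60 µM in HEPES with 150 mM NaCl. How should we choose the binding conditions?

Degradation is the usual fear with RNA, but your protein's RNase test covers the likeliest source.

I'd think harder about gaining signal by repeating a recognition module. Each copy brings some general attraction to charged polymers, and several together may grip well whether or not the mark is there. Your three YTH domains could therefore bind unmodified RNA through its backbone. If you simply assayed in the storage buffer, both standards might read high, leaving little range in which to measure a fraction.

I can only suspect this for your construct. The precedent is tandem GST-MBD1, which can lack methylation preference at 150 mM NaCl, but separates fully methylated from hemimethylated DNA at 400 mM with 1.5 µM protein, probably because salt suppresses electrostatic binding. Even there, labs' experiences are mixed, so measure it yourself.

Titrate to several micromolar protein against 10–20 nM of each RNA, at salt levels from 150 to at least 400 mM. Fit both dissociation constants, and choose a salt level where their ratio is large and the m6A probe still approaches saturation. Then use protein near the geometric mean of the two constants.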